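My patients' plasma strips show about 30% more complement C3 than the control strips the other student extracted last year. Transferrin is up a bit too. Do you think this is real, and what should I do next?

I wouldn't trust it yet. Patient status is tied up with who extracted the strips and when, so a batch effect could explain the whole difference. Transferrin points that way too, since inflammation usually raises C3 but lowers transferrin, although iron deficiency or estrogen can raise it.

The likeliest cause is that you recovered more plasma, through a different cutting position, strip area or extraction method. On glass-fiber lateral-flow strips, the first 5 mm beyond the red cells can yield much more protein even when it looks clean, so cutting closer could produce a gap this size. Next is storage, because the controls may have lost signal as old strips or frozen extracts. If they were also measured last year, a change in calibrator or internal standard lot could do it.

Start with the data you have. Compare albumin, IgG and the median of your other proteins between groups. If most are up by a similar amount, suspect loading or recovery. If C3 still stands out after normalizing, check that several of its peptides agree, assuming this is LC-MS. C3 breaks down during storage, which can shift individual peptides or antibody measurements. Also compare any QC sample shared between batches, and ask the other student exactly where they cut.

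Then extract unused strips from both groups together, ideally at least eight to ten each. Use the same position, area, buffer and standards, randomize the order, and include a pooled QC in triplicate. For glass-fiber strips, one piece from about 5 to 20 mm beyond the red-cell edge is a reasonable window, though check it on your device. Run last year's extracts alongside if any remain. If the gap disappears with fresh extraction, it came from processing or extract storage.

If it persists, strip age is still a possible explanation, so collect a few fresh controls matched for age, sex and BMI, and handle them like new patient strips. That is also your fallback if no control strips remain, since statistical batch correction cannot separate batch from disease here. A routine clinical C3 assay on fresh or properly frozen plasma from both groups would be the best independent confirmation.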